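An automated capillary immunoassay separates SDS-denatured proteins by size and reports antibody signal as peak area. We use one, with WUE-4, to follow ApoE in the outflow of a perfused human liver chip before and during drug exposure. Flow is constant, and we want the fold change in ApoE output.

Write total area as S = kAd, where k is instrument response, A is amount and d is detectability. Sialylation lowers d for WUE-4 despite denaturation, and drugs can alter sialylation. Thus S₂/S₁ = (A₂/A₁)(d₂/d₁), which confounds amount with detection.

Removing sialic acid equalizes d. Therefore, digest half of each fraction with neuraminidase before adding SDS, until signal plateaus, and mock-incubate the remainder. The ratio of digested areas gives A₂/A₁.

This extrapolates from conventional blots, so check it in your capillaries, where mock area divided by digested area estimates each d.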